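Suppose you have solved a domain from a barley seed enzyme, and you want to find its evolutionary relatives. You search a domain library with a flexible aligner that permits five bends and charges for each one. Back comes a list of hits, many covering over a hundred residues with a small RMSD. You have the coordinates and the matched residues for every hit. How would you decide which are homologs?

Even unrelated proteins are built from similar short fragments. Let those fragments move independently, and strangers will fit your barley domain nicely, despite the charge for bending. You have erased the differences in arrangement that could expose them.

So let the aligner tell you which residues correspond, and then return to the unbent structures. Superimpose all matched Cα atoms using one rotation and one translation, dropping none. Judge that RMSD alongside alignment length, with a boundary learned from labeled pairs. Do inspect hits with large hinge motions, because real relatives can score badly too.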